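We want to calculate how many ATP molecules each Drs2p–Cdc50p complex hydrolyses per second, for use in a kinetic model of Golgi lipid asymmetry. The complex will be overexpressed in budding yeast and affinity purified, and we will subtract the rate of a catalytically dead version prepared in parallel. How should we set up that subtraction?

Use E342Q, co-expressed with Cdc50p, as the dead version. Each reading arises as follows:

Rate = turnover × amount of complex + background.

A matched control removes turnover while preserving the amount. The customary aspartate mutant, D560N, changes both, since its two subunits express and purify very poorly, for unknown reasons. E342Q blocks dephosphorylation and purifies at wild-type levels.

With phosphatidylserine present throughout, subtracting the rate without PI4P cancels the PI4P-independent background:

PI4P-dependent turnover = (rate with PI4P − rate without) ÷ amount of complex.

Expect nothing detectable for E342Q, and put the wild-type value into your model.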